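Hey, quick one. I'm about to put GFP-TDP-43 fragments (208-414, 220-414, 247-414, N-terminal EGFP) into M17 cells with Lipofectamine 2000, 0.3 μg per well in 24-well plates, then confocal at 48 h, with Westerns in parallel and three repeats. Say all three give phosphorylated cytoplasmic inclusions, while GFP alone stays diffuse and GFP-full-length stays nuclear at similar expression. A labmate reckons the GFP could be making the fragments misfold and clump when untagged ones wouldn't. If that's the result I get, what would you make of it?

The labmate's suggestion is reasonable in principle, since EGFP is about 27 kDa, larger than any of these fragments, and dimerises weakly. To overturn the result, however, it would have to make otherwise soluble fragments aggregate. Diffuse GFP alone shows that the tag is insufficient at that expression level, and nuclear GFP-full-length shows that attaching it to TDP-43 doesn't automatically produce inclusions. Neither strictly excludes an effect peculiar to the fragments.

The fragments, though, have ample reason to aggregate unaided. All three lack the nuclear localisation signal and RRM1, begin within RRM2 so that its fold is broken, and retain the aggregation-prone low-complexity C-terminal region. Untagged C-terminal fragments are also established components of phosphorylated inclusions in human disease. EGFP is a soluble, independently folding protein, and its weak self-association is an unlikely main cause of the same behaviour at three different junctions.

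A more plausible influence is on quantity. The tag may protect short-lived fragments from degradation, and transient transfection gives some cells very high levels. That could noticeably change inclusion frequency or size, so the percentages wouldn't transfer directly to untagged protein at natural abundance. It would not supply the underlying tendency to aggregate. The parallel Westerns can also confirm that the fusions are intact.

The result would therefore best be read as showing that these C-terminal fragments drive formation of phosphorylated cytoplasmic inclusions when overexpressed in M17 cells, with GFP unlikely to be the cause. The experiment can go ahead as planned. If a claim specifically about untagged protein is needed, untagged 220-414 stained with a phospho-S409/410 antibody would test it directly, and should also give inclusions, though possibly fewer.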